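A weak viral RNA signal from a mailed nasal swab might be read as little virus in the nose. Yet nasal enzymes can destroy RNA on the journey. Collected straight into proteinase K solution, it lasts for days, probably because the protease digests those enzymes.

Similarly, low-density lipoprotein (LDL) from archived plasma seems to carry little apolipoprotein F. The protein detaches during months in the freezer and turns up in a separate fraction. Both readings mix the original state with what happened afterwards.

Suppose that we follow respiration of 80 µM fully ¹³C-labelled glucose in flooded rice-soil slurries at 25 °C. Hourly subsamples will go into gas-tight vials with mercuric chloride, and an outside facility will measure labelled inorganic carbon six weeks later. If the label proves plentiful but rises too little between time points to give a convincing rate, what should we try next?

Once again, components that can react spend a long interval together, during which the initial form can dwindle and its successors build up.

| Sample | Initial form | Process | Later form |
|---|---|---|---|
| Swab | Intact RNA | Digestion | Fragments |
| Plasma | Protein on LDL | Detachment | Released protein |
| Slurry | Labelled glucose | Possible respiration | ¹³CO₂ |

Early vials hold the most glucose, and inflating them would make active soil look sluggish. The released plasma protein can be recognised and added back, but CO₂ made in storage is indistinguishable from CO₂ made during incubation.

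Even heavy mercuric chloride doses can leave metabolism running in seagrass sediment samples, so rice soil merits checking. Look first at the time-zero vials, which should have almost no excess ¹³C. Then rerun the series, freezing 2 ml unpoisoned at −20 °C immediately at every withdrawal, including zero. Measure the labelled glucose left. Reject and report vials whose excess ¹³C is greater than six times the glucose lost, beyond combined measurement error, and fit the rate to those remaining.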